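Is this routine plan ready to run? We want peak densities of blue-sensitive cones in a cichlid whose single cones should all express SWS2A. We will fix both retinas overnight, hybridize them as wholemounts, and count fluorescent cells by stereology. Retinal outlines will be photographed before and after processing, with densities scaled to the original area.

**Best answer:** Most people would ask about shrinkage, but your photographs cover that.

My concern is that an exposed layer has to come through harsh chemistry before anyone counts it. Such steps can reach past their intended target, and sturdy features give no warning. When bacteria are treated with protease to identify surface proteins, for instance, leaky cells lose internal proteins too, while an anchored control survives, possibly because it is sheltered.

Your retinal outline could be just as misleading a survivor, staying whole while cones disappear from its face. You would get a low or misplaced peak, and rescaling the area would not put cells back.

So change the plan first. Hybridization can underestimate damselfish cone densities, probably through cell loss, which is reason to check your cichlid. Mark orientation and hybridize only one eye, confirming that single cones are positive in intact patches everywhere. Count single cones by shape in the fixed, unhybridized eye, using about 200 systematic random sites. Compare the two densities regionally, inspect any dips in brightfield, and take your peak from the unhybridized retina.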